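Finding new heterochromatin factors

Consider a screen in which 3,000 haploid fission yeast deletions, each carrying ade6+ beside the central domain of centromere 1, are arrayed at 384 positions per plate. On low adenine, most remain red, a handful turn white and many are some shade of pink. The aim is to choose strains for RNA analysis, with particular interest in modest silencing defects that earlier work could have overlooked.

A list running from whitest to reddest would begin well and then fill with poor candidates. Colour detects severe defects about as reliably as growth without adenine, but pink strains are only about a quarter as likely as intermediate growers to lack a known silencing gene. Effects on pigmentation alone are a plausible, though untested, explanation.

The shortlist should therefore come from growth. Replicate all strains in quadruplicate onto PMG with the necessary supplements but no adenine. Allow about five days at 32°C, using clr4Δ as a strong control and waiting until sir2Δ outgrows wild type. Assign 1 for strong growth, 2 for intermediate growth, 3 for a slight increase and 4 for wild-type growth. Take all strains graded 1 or 2. A red strain that qualifies stays in, and pink strains receive no quota.

The advantage is not established across insertion sites, so tabulate the proportion of known genes per class for both readouts, and widen the cutoff if they persist below it. Some weak mutants will still escape. Confirm candidates by deletion PCR and RT-qPCR of native repeats.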